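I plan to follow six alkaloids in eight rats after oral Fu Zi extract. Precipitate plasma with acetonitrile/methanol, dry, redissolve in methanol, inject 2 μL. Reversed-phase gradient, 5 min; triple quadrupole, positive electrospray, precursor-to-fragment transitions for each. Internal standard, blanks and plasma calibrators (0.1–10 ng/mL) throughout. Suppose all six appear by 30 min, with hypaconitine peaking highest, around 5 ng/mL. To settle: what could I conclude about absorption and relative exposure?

Each alkaloid starts at its own concentration in the extract, then passes through the gut, intestinal wall and liver before reaching sampled blood. Some is left unabsorbed, some is metabolised, and some moves into tissues or blood cells. Assuming the usual three diesters and their three benzoyl monoesters, hydrolysis along this route can also turn one measured compound into another. That matters little for detecting uptake, since processed Fu Zi already contains abundant monoesters, but their plasma levels cannot be assigned wholly to direct absorption.

Conversion could continue in the collected plasma, during drying and in methanol, where diesters can slowly hydrolyse or undergo methanolysis. To change the ranking, it would have to remove enough of a competing alkaloid to hide a peak above 5 ng/mL. With cold handling and prompt injection, modest losses are much likelier, and calibrators processed alongside share those occurring after spiking. Hypaconitine is itself a diester, so such losses would hardly create its lead over the monoesters.

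Some analyte is then left in the protein pellet, and the remainder ionises with an efficiency peculiar to each compound. Raw peak areas would therefore mislead, but individual plasma calibration curves account for both recovery and response. The usual six have distinct precursor masses, 2 μL of methanol should barely disturb the chromatography, and 5 ng/mL lies comfortably within range.

The results would support rapid oral absorption of the extract's alkaloids, with all six circulating by 30 minutes and hypaconitine reaching the highest plasma peak, around 5 ng/mL. Relative total exposure should be read from the areas under the curves, where hypaconitine is the likeliest leader unless another persists much longer. These conclusions apply to this extract and dose. Calling hypaconitine the best absorbed would require the administered amount of each alkaloid and further data on clearance, while absolute bioavailability would require intravenous comparisons.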